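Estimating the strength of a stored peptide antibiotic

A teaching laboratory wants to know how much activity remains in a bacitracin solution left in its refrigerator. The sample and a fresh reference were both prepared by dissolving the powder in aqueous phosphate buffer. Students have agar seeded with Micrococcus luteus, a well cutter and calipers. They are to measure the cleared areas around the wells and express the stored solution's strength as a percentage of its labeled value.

The bacitracin dissolves directly in aqueous buffer. This matters because hydrophobic peptides delivered from organic solvent can lose their zones at high doses, which calls for a search for both ends of the active range. Bacitracin is freely water-soluble and has a well-established diffusion assay, so an ordinary standard curve is appropriate.

1. Prepare five reference concentrations in twofold steps, centered on the laboratory's usual working concentration. Use the same buffer throughout.
2. Dilute the stored sample so that, according to its label, it matches the middle standard. Record the dilution factor.
3. Cut identical wells in agar of uniform depth, leaving enough room for the strongest standard's zone and a margin.
4. Load equal volumes of the standards, the sample and a buffer control. Use at least three plates, each carrying the whole set, and vary the positions.
5. Incubate the plates together. Measure each zone in two perpendicular directions and average the readings.
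6. Calculate the zone width as x = (zone diameter − well diameter)/2.
7. For each plate, plot x² against log₁₀ C, where C is the reference concentration. Fit x² = a + b log₁₀ C, and make the routine check that the points follow the line.
8. Insert the sample's width into C = 10^((x² − a)/b). Multiply by the dilution factor, divide by the labeled concentration and multiply by 100.
9. Report the mean percentage and its spread across plates.

The comparison depends most on treating sample and reference alike, because agar depth, lawn density and incubation all affect zone size. If the sample falls outside the standards, adjust its dilution and repeat the assay, since the line applies only over the concentrations tested. Within that interval, a smaller zone can be read as less remaining activity.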